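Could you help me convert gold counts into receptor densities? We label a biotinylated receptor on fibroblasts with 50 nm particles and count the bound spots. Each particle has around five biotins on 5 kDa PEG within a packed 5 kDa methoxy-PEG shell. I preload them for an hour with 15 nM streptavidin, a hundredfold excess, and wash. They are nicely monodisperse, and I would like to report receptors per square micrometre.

A direct conversion could badly undercount receptors, because most of your particles may lack streptavidin. Matching PEG lengths hide biotin and can cut association to roughly 10²–10³ M⁻¹s⁻¹, filling about 5% of sites or fewer under your conditions.

First remake the probes with a 3 kDa shell around the 5 kDa tethers. Raise streptavidin tenfold at a time until initial capture on biotinylated glass plateaus, using matched particle concentrations and blocked controls, well below the transport limit. Test the old batch alongside to check my estimate. Then relabel the cells and calibrate labelling efficiency.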